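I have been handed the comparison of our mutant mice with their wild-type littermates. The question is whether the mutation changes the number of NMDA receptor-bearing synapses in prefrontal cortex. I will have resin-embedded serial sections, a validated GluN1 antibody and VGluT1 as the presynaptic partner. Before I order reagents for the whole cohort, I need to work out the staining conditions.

Some validated glutamate receptor antibodies, in mouse cortical arrays, put about the same share of their puncta at synapses across a 100-fold dilution range, while detected synapses per volume drop two- to eightfold. My genotype comparison rests on that second number. If I pick the stain with the best share, I could discard over half my detections without noticing.

So I will titrate on spare wild-type ribbons first, using the usual dilution, fivefold weaker, 25-fold weaker and no GluN1 antibody. VGluT1 staining, imaging and analysis stay fixed. For each ribbon I will record density and share, then rescore with VGluT1 displaced a few micrometres to see what coincidence contributes.

I want a share comfortably above coincidence and very few detections without antibody. Differences in share of up to about 15 percentage points can be ordinary drift, so only a larger gain would justify sacrificing density. If the controls pass and no such gain appears, I will take the weakest dilution that keeps the count up and stain both genotypes together from one mix.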